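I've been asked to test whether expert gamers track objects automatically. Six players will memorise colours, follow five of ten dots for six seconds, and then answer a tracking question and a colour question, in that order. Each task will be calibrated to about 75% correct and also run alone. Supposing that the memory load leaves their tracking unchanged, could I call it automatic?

The obvious objection is that experts have capacity to spare, but individual calibration keeps them off ceiling.

What bothers me more is that one task lives entirely inside the other. When two demands run on different schedules, people can favour one, and the loss then collects in the other. An unchanged score may belong to a task that was protected, however demanding it is.

My players would have to carry the colours through the whole animation, while the dots get their attention from start to finish. With this pairing, memory reliably suffers and tracking often doesn't, probably because tracking takes priority, though the evidence comes from few observers. That happens in ordinary volunteers too, so I could be crediting years of gaming with something my trial structure produced. I couldn't call it automatic.

Nesting can hide the tracking cost even with calibration and with tracking reported first, so I'll give the tasks one timeline. Colours and target rings will appear together for 1.2 seconds. The rings will then vanish and the discs turn white while the dots move. When motion stops, I'll ring one dot and restore the colours at the same moment, and only then ask one randomly chosen question. I'll use identical displays for the single-task blocks, collect about 250 responses per task and load, and examine both costs in each player.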